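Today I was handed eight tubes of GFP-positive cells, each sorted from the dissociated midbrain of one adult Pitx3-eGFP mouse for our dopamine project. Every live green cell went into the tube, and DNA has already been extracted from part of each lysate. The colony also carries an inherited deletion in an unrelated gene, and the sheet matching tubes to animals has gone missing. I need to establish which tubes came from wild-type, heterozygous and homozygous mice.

Most people would run the standard genotyping PCR, and that is right here. I would hesitate if I were measuring dopamine neuron expression, because this reporter also labels Dat-low neurons, many of them non-dopaminergic, and adult sorting can greatly enrich them. But I am reading an inherited allele, which every neuron in a tube shares regardless of subtype. No shift in the mixture can change that answer. I will run the usual assay beside known genotypes and a water control, then label the tubes.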